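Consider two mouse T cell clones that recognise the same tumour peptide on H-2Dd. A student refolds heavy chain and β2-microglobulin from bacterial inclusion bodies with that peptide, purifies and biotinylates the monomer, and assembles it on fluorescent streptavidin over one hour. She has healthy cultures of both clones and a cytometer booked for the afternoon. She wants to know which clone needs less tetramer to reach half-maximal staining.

The usual approach is to titrate fresh tetramer straight away, which can mislead if it began as empty H-2Dd held by the chaperone TAPBPR. After an hour with peptide, TAPBPR stays bound through washing, and half-maximal staining takes two to three times more reagent. Such preparations need a tenfold peptide excess overnight at 4 °C, then a gel confirming that TAPBPR has gone. This student's monomer, however, was folded around its peptide without any chaperone. She should titrate both clones this afternoon, include an irrelevant-peptide control, and compare the midpoints as usual.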